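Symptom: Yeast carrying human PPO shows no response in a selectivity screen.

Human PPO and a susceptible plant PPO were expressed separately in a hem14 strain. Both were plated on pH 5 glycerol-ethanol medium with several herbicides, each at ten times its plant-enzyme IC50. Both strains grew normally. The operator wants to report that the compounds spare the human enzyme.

The susceptible plant control survived too, so these plates cannot establish selectivity. Inhibiting yeast may take several hundred times the enzyme IC50, at a pH specific to the compound.

Run twofold dilutions against that control at pH 3 and 6, alongside matched solvent-only plates. Tentative starting points are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, since acid weakens the latter. Assess human PPO only where control growth almost disappears. If a compound never achieves that, as fomesafen may not, compare the purified enzymes.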